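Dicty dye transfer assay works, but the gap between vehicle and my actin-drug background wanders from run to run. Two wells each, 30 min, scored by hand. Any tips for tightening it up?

My best bet is counting noise plus too few wells. At 10% transfer, scoring 100 cells gives a standard error of three percentage points per well. To locate the problem, rescore some old images blind and compare duplicates. Disagreement on rescoring implicates scoring, disagreement between wells suggests sampling or handling, and tight duplicates that shift between days point to cells or drug.

1. Check which drug you use. Latrunculin can increase nanotubes in Dicty, so that background may include real transfer. For a nanotube-free arm, use 50 µM cytochalasin D and check live that tubes are absent, since rounding doesn't establish that.
2. Use four wells per condition and score at least 300 recipients in each, from preset positions. Code the filenames and fix exposure and threshold rules beforehand.
3. Standardise the cells. Harvest at 1 to 3 million per ml, and keep plating density, donor ratio, temperature and time in buffer constant, since starvation changes adhesion and motility.
4. Stagger the starts so every well gets exactly 30 minutes, alternating vehicle and drug.
5. Use single-use drug aliquots, matched DMSO and the same pretreatment, say 20 minutes, keeping the drug present throughout. Confirm rounding each time, and pipette gently because treated cells detach easily.
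6. Include a time-zero mix and recipients in the donors' last wash. If these wander, improve donor washing.

Analyse the paired difference within each run, treating days as your replicates. If both arms rise and fall together, their ratio may be steadier. If the gap is still small against the noise, try 60 minutes or use flow cytometry with doublets excluded.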